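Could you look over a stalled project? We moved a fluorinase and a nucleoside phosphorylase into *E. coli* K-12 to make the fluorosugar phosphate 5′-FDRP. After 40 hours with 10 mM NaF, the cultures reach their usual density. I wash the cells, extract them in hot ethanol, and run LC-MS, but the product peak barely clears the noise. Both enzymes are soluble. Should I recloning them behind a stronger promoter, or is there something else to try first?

A peak like yours represents only what stayed inside the cells for 40 hours and then survived washing and extraction. Anything released went out with the broth, so analyze that before recloning.

In fluoride-fed *Pseudomonas putida*, 5′-FDRP lies mostly in the medium despite its charge, and fluoride can damage membranes while growth looks normal. Whether the product leaks or is exported is unsettled, and your host needs its own check.

1. Collect medium, wash, and pellet before adding fluoride and at about 2, 24, and 48 hours. Calibrate in medium below 1 µM.
2. Spike spare pellets before extraction, and spare liquid samples, to measure recovery.
3. Calculate each amount as concentration × volume ÷ recovery, for equal culture volumes. The share outside is medium/(medium + wash + pellet).
4. At 24 hours, compare propidium iodide fluorescence per unit density with NaF, equimolar NaCl, and no added salt, including an empty-vector strain. Extra staining only with NaF implicates fluoride.

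Consider a new promoter only if the summed amount per dry weight is still low.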